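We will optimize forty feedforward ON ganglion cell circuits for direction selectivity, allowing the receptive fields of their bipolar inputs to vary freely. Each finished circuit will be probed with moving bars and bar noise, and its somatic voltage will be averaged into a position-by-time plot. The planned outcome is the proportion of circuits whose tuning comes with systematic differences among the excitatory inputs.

Circuits will be scored from individual input maps. Counting tilted somatic plots would detect center kinetic gradients but miss size and surround gradients, which generate selectivity without a distinctive somatic signature. Center size is nearly as effective as kinetics, so the undercount could be substantial.

Each input's bar-noise response will be averaged in 20 ms bins until split halves agree. Central kinetics, and width and surround at peak response, will be regressed against position along the preferred axis. Any reliable gradient will count, whether or not the somatic plot tilts.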